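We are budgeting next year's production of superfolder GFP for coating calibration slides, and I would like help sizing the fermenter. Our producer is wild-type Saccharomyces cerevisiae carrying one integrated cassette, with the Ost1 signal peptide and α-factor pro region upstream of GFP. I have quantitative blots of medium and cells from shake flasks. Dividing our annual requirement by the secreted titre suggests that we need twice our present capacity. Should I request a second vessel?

Hold the request until you have measured the titre without the pro region. Your calculation treats the present yield as fixed, but the leader may be costing you more than the twofold shortfall.

This GFP needs the pro region mainly when it enters the ER posttranslationally. Your Ost1 signal acts cotranslationally, so you get only faster ER departure, which adds no product, along with heavier Vps10-dependent disposal in the vacuole. Removing the region might roughly triple output. That figure is an inference, and outcomes vary from lab to lab, so budget from your own measurement.

1. Rebuild the cassette with Ost1 directly against mature GFP. Maintain signal peptidase cleavage, and discard the Kex2 site and spacer along with the pro region.
2. Compare old and new single-copy strains on blots of medium and cells. Use production conditions, since extremely strong expression could overload the ER and change the winner.
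3. Verify processing by gel mobility or mass spectrometry, and count only correctly cleaved material toward your requirement.
4. Image the better strain before engineering it further. Cytosolic fluorescence marks poor translocation, while fluorescence enclosed by FM 4-64-labelled vacuole membranes marks diversion. A bright ER alone is not grounds for reinstating the pro region.
5. If diversion persists and host edits are acceptable, take out Vps10 domain 1 and check that carboxypeptidase Y is still retained. For an F-fold rise at unchanged synthesis, 1 − 1/F estimates the share you were losing.
6. Divide annual demand by the new titre, allowing for purification losses. Request the vessel only if that volume still exceeds capacity.

Do not reuse this estimate for other products or hosts. In Pichia pastoris, your existing hybrid handles this GFP well, with negligible vacuolar accumulation. For slides in other colours, first test each protein with Ost1 alone, the hybrid and the complete α-factor leader, and cost whichever gives the most properly processed product.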